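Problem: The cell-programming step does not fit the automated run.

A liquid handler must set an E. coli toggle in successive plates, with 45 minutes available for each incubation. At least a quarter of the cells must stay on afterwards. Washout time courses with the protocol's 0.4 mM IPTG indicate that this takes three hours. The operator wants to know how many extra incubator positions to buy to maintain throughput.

Retest the three hours before buying anything. A concentration suited to continuous induction can be far too low for brief exposure, and a stronger one may cut hours to tens of minutes, though this varies by circuit. Cross 0.4, 1, 2 and 4 mM with 15, 30, 45 and 180 minutes. Wash twice, regrow for several doublings and count on cells, checking that growth is normal and a control without feedback turns off. Increase the dose while it helps. Size the equipment from the shortest tolerated treatment that switches a quarter of cells.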